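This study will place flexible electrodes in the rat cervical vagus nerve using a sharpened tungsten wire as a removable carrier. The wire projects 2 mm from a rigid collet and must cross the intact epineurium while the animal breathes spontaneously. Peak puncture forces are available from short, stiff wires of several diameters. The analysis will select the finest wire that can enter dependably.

We will model the wire as fixed-free (K = 2), because even a sharpened tip can slip on the rounded sheath or shift the nerve. Assuming pinning (K = 0.7) can overstate capacity eightfold, overwhelming a severalfold safety factor.

For puncture force F, exposed length L and Young's modulus E, the minimum diameter is d = [64F(2L)²/(π³E)]^(1/4), about 1.7 times the pinned answer. We will update F for that diameter, recalculate, and only then add a safety margin. Because this approach is extrapolated from excised ganglia, we will verify entry with synchronized force and video.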